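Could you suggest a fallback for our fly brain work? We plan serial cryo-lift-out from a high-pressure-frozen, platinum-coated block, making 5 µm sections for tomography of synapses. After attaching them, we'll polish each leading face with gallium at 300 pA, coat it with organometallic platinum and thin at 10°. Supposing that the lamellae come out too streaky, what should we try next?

Look at where your polishing beam first touches the specimen. A cut that starts on unprotected material probably turns small surface irregularities into long channels, and a film deposited over channels tends to be uneven itself.

Your polish starts on the section tops, which slicing leaves bare despite the block's coating. Flaws in the front platinum could then let the thinning beam advance unevenly, and you might blame the tissue or spend sessions on ever lower currents. In plant roots, gentle polishing alone can leave this streaking. Even there the evidence is qualitative and labs disagree, so for brain it is a suspicion to test.

I would add a thin cap to the tops before polishing. Give the attached sections about 20 seconds of organometallic platinum, with the grid perpendicular to the injector. Turn it perpendicular to the beam and polish through the cap at 30 kV, where 1 nA should suffice. Then coat the faces for about 60 seconds at your milling angle. Adjust the times until the cap outlasts polishing and a little front layer outlasts thinning.

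Compare these with your original lamellae by cryo-TEM. If capping helps, you should see fewer gaps in the platinum band and fewer streaks running from them.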